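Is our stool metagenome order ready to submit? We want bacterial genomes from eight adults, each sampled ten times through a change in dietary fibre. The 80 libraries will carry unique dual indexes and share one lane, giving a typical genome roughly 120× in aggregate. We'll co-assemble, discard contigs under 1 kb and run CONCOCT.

Index hopping is what people usually fear in a crowded lane, but your unique dual indexes let you filter those reads out.

The crowding has another consequence, which is that each measurement gets a very small share. With few events per measurement, noise can blur the very patterns that extra measurements were meant to reveal, especially if the analysis assumes smooth variation.

At an average of 1.5×, CONCOCT's log coverages may no longer hold a genome's contigs together. You could lose uncommon fibre degraders among broken or mixed bins.

Hold the order until you've checked this, since coverage-based binners can lose accuracy as a fixed budget is spread further, though other labs report mixed outcomes. Simulate 120× across 5, 10, 20, 40 and 80 samples and compare precision and recall. If 80 does poorly, sequence each adult before and after the change, giving 16 separate profiles at 7.5×. If every time point matters, bin the raw counts with a multinomial mixture instead.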